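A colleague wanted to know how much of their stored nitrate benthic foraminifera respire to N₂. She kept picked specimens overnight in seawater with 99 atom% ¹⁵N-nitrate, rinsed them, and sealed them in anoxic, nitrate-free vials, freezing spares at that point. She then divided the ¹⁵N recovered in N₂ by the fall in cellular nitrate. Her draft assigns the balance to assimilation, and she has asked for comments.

The assimilation claim is premature. These specimens arrived with nitrate from the sediment, which rinsing cannot remove. Its consumption enters her denominator, but her numerator counts only tracer atoms. A half-labeled store would make complete conversion look like 50%.

She should extract at least three replicates of the frozen spares, measure ¹⁵N-nitrate and total nitrate in each, and take their ratio, f. Provided f stayed constant, the yield is (excess ²⁹N₂ + 2 × excess ³⁰N₂) / (f × nitrate consumed). Only a shortfall that survives this calculation needs another pathway.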